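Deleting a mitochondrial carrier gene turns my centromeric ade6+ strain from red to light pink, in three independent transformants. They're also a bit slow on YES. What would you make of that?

I'd suspect an effect on pigment before an effect on silencing. The red colour depends on oxidation of an adenine pathway intermediate that accumulates in the vacuole, and mutants with poor respiration or slow growth often look pale. Three transformants make the deletion the likely cause, but don't tell you which process it affects.

The quickest test is to put the deletion into an ade6-210 strain with no reporter. Plate it beside its parent on low adenine and compare colonies of similar size, giving the mutant an extra day or two. If it is also pale, colour is an unreliable readout for this mutant. Meanwhile, spot your existing strains in fivefold dilutions with and without adenine, alongside wild type and clr4Δ. Real derepression should improve growth without adenine, relative to growth with it. Poor growth on glycerol would support a respiratory defect.

If the reporter-free mutant stays red, or yours grows better without adenine, measure the reporter and native dg/dh transcripts by RT-qPCR, using primers that distinguish the reporter from the endogenous ade6 allele. Raised transcripts would justify H3K9me2 ChIP and complementation with the wild-type gene. A carrier could plausibly affect chromatin through metabolite supply, but I'd want that RNA result before pursuing it.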